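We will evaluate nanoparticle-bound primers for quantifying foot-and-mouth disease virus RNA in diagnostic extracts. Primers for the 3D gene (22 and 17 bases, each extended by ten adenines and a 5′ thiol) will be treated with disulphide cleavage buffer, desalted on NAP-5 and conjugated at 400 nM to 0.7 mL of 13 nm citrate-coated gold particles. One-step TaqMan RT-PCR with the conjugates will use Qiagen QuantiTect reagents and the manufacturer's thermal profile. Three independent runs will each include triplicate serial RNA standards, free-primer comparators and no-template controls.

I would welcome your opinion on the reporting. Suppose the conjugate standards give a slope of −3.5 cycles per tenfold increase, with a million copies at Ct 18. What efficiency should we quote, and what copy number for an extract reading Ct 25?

Let's check that the chemistry lets us trust the line before we read from it. The cleavage buffer frees our thiols, but it usually contains DTT, which also competes for gold. NAP-5 removes nearly all of that if we collect the primer fraction cleanly. Any reductant in the enzyme mix, the 15-minute activation at 95 °C and the cycling could still release a substantial share of the primers. A released primer primes perfectly well, though, and standards and extracts get the same treatment. This limits what we can credit to the particles, but leaves the calibration intact.

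Next we have the gold surface. It can adsorb enzyme and the adenine spacers, absorb reporter light, and aggregate in magnesium if poorly coated, while the traces of citrate should bind little magnesium. These effects could dim or delay the curves, but they are already built into a line made with the same conjugate. To put us out twofold, something would have to shift extracts by about a cycle relative to standards, which is unlikely with clean RNA.

The adenine tails also get copied into the product, so we might wonder about pairing with viral poly(A) or carrier RNA in the extracts. Ten such base pairs are too weak to compete at around 60 °C, and the primers' 3′ ends are unchanged, so we can set that aside.

Now we can do the arithmetic. The amplification per cycle is 10^(1/3.5), or 1.93, so we quote an efficiency of about 93%. Ct 25 is seven cycles after Ct 18, which is two tenfold steps, so we report about 10,000 copies per reaction, provided the standards span that level. We use the conjugate curve from the same run, and apply the template, elution and sample volumes if we want copies per millilitre.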